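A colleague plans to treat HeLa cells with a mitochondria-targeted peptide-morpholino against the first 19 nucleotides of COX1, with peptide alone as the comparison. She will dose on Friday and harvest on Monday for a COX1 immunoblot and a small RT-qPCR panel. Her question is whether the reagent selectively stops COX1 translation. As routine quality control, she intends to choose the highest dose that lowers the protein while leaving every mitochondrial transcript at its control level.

The rule for choosing the dose needs changing first. In one human cell line, this conjugate rapidly and strongly lowers COX1 mRNA as well as blocking translation. That isn't established for other cell types, but if her cells behave similarly, she could reject every effective dose as toxic. She should judge synthesis and RNA abundance separately.

1. Add a conjugate against nucleotides 181–199. In the characterized line it spares both translation and the mRNA. Keep the peptide-only arm.
2. Begin with 2 µM conjugate and 2 µM Endo-Porter, then titrate for these cells, matching Endo-Porter across arms.
3. Harvest at 24 hours. Untargeted mitochondrial RNAs in the characterized line hold for about 48 hours and sag slightly by 72, so a weekend incubation could blur selectivity.
4. Label new proteins with [35S]methionine under emetine. An immunoblot also detects protein made before treatment, whereas labeling can reveal the block within about three hours.
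5. Run RT-qPCR on DNase-treated RNA from matched wells. Avoid both binding sites, and compare COX1 with nuclear and untargeted mitochondrial references.
6. If she wants thiamphenicol as a control, test it first with and without the blocker. Results with ribosome inhibitors differ between labs, and COX1 mRNA may fall, rise or stay level. A drug's failure to lower it does not by itself point to a morpholino artifact.

These comparisons detect selective depletion without explaining it. Impaired translation may destabilize the message, but the internal control also changes the binding position, so disturbed processing or displacement of a protective protein remains possible.

If COX1 synthesis continues, she should retitrate or redesign within nucleotides 1–42. If untargeted RNAs drop too, she should examine toxicity and mitochondrial DNA. If only COX1 synthesis falls, she can proceed. If its synthesis and mRNA both fall selectively, she should accept the dose and report the depletion without assigning a cause.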